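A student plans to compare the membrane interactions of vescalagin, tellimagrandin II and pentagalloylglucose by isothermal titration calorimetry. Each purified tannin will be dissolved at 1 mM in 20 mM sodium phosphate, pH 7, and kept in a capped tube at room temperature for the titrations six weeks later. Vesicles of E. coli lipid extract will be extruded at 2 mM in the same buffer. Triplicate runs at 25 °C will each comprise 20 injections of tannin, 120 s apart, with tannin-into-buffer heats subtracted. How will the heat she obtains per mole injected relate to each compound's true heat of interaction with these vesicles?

The calorimeter records heat from whatever is in the syringe, while the calculation assumes 1 mM intact tannin. The question is whether that assumption survives storage.

At pH 7, a small fraction of the phenolic groups is ionised and readily oxidised by dissolved oxygen, which a cap does not remove. The galloyl and related esters also hydrolyse. Loss during a 40-minute titration is probably minor, but six weeks is about 1,500 times longer. Even a loss of only 0.1% per run would amount to nearly 80% over that period. Substantial conversion to smaller phenolics and oxidation products is likely, at different rates for each compound.

These products can still bind vesicles or give dilution heats. Buffer subtraction removes only the latter, so even a solution with no parent tannin left could give smooth, closely agreeing triplicates.

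Her heats will therefore describe aged mixtures and will not reliably represent the named compounds. They will probably be too small for the strong binders, since losing galloyl groups weakens membrane association, but no common correction applies and the ranking could change. She should store the tannins dry and cold, dissolve them just before use, and confirm their integrity by HPLC before and after each session.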